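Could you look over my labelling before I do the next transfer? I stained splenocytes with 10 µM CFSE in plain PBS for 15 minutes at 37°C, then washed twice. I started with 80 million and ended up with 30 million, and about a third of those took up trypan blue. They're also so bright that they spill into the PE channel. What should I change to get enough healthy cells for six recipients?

You're overlabelling. CFSE at 10 µM for 15 minutes without protein is toxic, which explains both the losses and the brightness. Try 2 µM for 5 to 8 minutes at 37°C, with cells at 10 million per ml in PBS containing 0.1% BSA. For simple tracking, 0.5 to 1 µM is plenty, while following many divisions may need 5 µM.

Add freshly diluted 2x dye to an equal volume of filtered cells and mix immediately for a tight peak. Quench with five volumes of cold medium containing 10% FCS, then wash twice in that medium at 300 to 400 g, since cells pellet poorly without protein. Switch to PBS just before injecting.

Check viability before labelling too. If it's below about 85%, shorten any red cell lysis and keep the preparation cold. For six recipients at 10 million each, prepare seven doses and allow for losing half, so start with about 140 million cells from two or three spleens.

Some PE spillover is normal, so compensate with CFSE-labelled cells rather than FITC beads. Brightness falls considerably over the first day, so test 1, 2 and 5 µM on spare cells and read them after overnight culture. If viability or PE remains troublesome, use CellTrace Violet.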